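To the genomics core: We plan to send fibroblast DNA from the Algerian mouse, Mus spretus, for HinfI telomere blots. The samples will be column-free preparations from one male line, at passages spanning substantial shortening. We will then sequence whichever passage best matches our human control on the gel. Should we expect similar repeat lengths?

Reply: Your match would rest on a readout that includes more than its target, and such readouts run high by whatever else they capture. An antibody used to measure DNA:RNA hybrids, for example, overstates them by also binding double-stranded RNA. Your blot will count subtelomere as telomere, so the mouse repeats may prove shorter than the human ones.

In C57BL/6 mice, HinfI fragments carry roughly 10 kb of extra DNA, against a few kilobases in humans. For your species, a large offset is only a suspicion. We suggest loading your passages equally on one gel and regressing mean fragment length on telomeric signal. The zero-signal intercept should estimate your own offset. Subtract it, correct the human control separately, and then choose the passage to sequence.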